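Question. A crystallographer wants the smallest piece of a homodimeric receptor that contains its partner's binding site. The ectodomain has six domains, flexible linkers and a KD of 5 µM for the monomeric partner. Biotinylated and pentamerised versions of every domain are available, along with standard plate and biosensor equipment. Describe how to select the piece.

Model answer. Trimming an oligomer can change both which surfaces remain and how they are held together. A failed test cannot distinguish these changes. Here, trusting blank wells could send the crystallographer towards a needlessly long, flexible construct.

A lone domain may be undetectable in both orientations of a pentamer plate assay although its affinity by surface plasmon resonance (SPR) is nearly intact. Disrupted dimerisation is a possible, unproven reason.

Therefore measure all six by SPR, including any plate negatives, before extending or dimerising them. Load a streptavidin chip with about 150 response units of tag-only reference and molar equivalents of the fragments and ectodomain. Inject 0.5 to 50 µM partner straight after gel filtration. Select the domain that binds specifically and saturably with a near-intact KD, and check its complex in solution, since binding on a chip doesn't show that dimerisation is dispensable.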